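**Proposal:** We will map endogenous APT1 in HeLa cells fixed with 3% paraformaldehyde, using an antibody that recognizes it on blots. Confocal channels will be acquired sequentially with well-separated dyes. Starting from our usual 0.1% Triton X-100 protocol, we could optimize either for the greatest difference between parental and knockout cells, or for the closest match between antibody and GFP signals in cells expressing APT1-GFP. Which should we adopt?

**Review:** Bleed-through is the customary objection, but sequential acquisition with those dyes should deal with it.

My concern is that detection depends on access to one small part of a molecule in a tightly packed sample. Whatever is tucked inside goes uncounted. Biochemists meet this when testing for lipid anchors: clumped proteins partly fail to enter a detergent layer and seem anchorless, probably because the lipid is buried, and unfolding them first corrects the result.

Here the antibody's site is probably hidden in the fixed cell. An overexpressed protein can still stain, so the second option could approve a protocol that misses the endogenous protein entirely. It has a separate flaw too: the fusion's Golgi and plasma membrane distribution appears to be produced by its tag.

Take the knockout option, and include a condition in which denaturing retrieval replaces Triton, since this can uncover a mainly mitochondrial signal. After fixing and quenching, incubate for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0. Heat the submerged coverslips at 95°C for five minutes, cool, wash at least three times in PBS and block overnight. Other groups have had mixed results, so run both treatments on both genotypes with a TOM20 co-stain, and keep the one whose signal disappears in the knockout.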